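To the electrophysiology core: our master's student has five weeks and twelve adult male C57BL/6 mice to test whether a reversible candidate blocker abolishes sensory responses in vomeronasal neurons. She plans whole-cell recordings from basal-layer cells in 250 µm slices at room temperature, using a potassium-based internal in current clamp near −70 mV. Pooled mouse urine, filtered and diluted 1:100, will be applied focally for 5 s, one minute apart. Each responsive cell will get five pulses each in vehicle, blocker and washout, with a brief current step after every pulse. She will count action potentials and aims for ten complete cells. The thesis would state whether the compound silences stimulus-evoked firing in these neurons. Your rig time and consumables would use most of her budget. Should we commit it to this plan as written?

My first concern is whether twelve mice can yield ten complete cells. Fifteen pulses a minute apart, plus solution changes, mean holding each cell for about 25–30 minutes. If I assume eight recordings per mouse, she has 96 attempts and needs about one in ten to finish. With an assumed 30% responding to urine and half of those lasting, she gets about fourteen. Poorer patching could halve that, but abolition is a large effect, and even six cells all losing and regaining their responses would be persuasive. Twelve recording days also fit within five weeks, with room for practice.

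Could adaptation or rundown imitate a block? A minute may not allow full recovery, but five vehicle pulses will show any decline, and rundown would not reverse on washout. Could the compound merely stop the cell from spiking? The current step after every pulse tests that directly. Spontaneous firing could obscure a weak response, but five repeats per condition should distinguish it from firing locked to the stimulus.

The stimulus itself needs a closer look. Mouse urine typically contains around 200–300 mM potassium, so the dilution adds 2–3 mM. Against an assumed 5 mM in the bath, that shifts the potassium equilibrium potential by 9–12 mV. These neurons have input resistances of several gigaohms and fire with a few picoamps, so I cannot dismiss it. However, the membrane will follow only part of that shift, focal delivery dilutes it further, and holding near −70 mV leaves perhaps 15–20 mV to threshold. Diluted urine is a standard stimulus, and I expect most responses to be sensory. The remaining risk is that an occasional cell fires to potassium or flow and looks resistant to the blocker, which a brief control pulse would reveal at almost no cost.

The proposed claim concerns evoked firing, which is exactly what she measures, and it does not require identifying the molecular target. I am fairly confident that the design will answer it, though less sure she will reach all ten cells. I would commit the rig time, adding only a pulse of potassium-matched saline when she first identifies each responsive cell.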